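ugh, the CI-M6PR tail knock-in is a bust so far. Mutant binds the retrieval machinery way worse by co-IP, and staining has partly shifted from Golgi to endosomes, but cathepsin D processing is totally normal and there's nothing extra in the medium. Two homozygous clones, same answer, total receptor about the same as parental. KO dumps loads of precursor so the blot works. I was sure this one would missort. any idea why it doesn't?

My best bet is that retrieval is slower but still sufficient. The receptor has spare capacity, and your partial shift with normal total levels suggests it still cycles. In order, I'd consider these:

1. Residual retrieval covers demand. Co-IP can exaggerate the loss of a weak interaction, and SNX-BARs, retromer, AP-1 and Rab9 offer overlapping routes. Spare and newly made receptor may keep delivery going, which your KO can't reveal. Titrate a partial receptor knockdown to a level where parental still sorts normally, match the mutants to it by blot, and see whether they now missort. Or overexpress cathepsin D and see whether the mutant fails first.
2. Precursor is secreted and recaptured. Your mutant probably still endocytoses ligand, which the KO can't, so the medium stays clean. Adding 5 to 10 mM mannose 6-phosphate blocks that uptake.
3. CD-MPR covers the shortfall. It can't replace CI-M6PR, given your KO, but could hide a partial defect. Knock it down in both backgrounds.
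4. The steady-state blot misses a delay, because mature cathepsin D is long-lived. Try a 30 minute pulse with chases out to four hours.

While you set up the knockdown, try mannose 6-phosphate overnight on parental, both clones and KO, then blot the medium and assay it for beta-hexosaminidase. A bigger rise in the mutants than in parental points to recapture.

Missorting only after knockdown would mean the motif is needed when receptor is limiting, but wouldn't tell you which step fails. For that, or if everything stays normal, measure retrieval directly by antibody uptake and arrival at TGN46. Slower retrieval with intact sorting at native receptor levels in two clones is still a real result.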